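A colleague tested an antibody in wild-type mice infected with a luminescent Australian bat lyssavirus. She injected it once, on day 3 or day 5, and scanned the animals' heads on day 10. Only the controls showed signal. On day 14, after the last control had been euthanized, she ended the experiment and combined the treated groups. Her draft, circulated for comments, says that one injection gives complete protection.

The draft can claim only that treated mice stayed well through day 14. Virus may have been multiplying at the inoculation site, outside the scanned area. It can break through two to three weeks after dosing, so observation stopped before a likely period of relapse. Even wild-type mice can succumb more than two months after infection.

The most important correction is to repeat the work with several months of observation. She should scan each animal's inoculation site, spine and brain throughout, and increase welfare checks whenever brain signal appears or rises. Apparent cures need quantitative RT-PCR, because imaging can overlook burdens below roughly 10,000 transcripts per microgram of brain RNA.

A treated group without adaptive immunity would also help. If wild-type mice rebound on the same schedule, their immune response has probably failed to take over.

Finally, she should separate the dosing days. Day 3 is likely to be better, and evidence favoring later treatment is thin. Since laboratories report differing outcomes, her repeat must establish both the ranking and whether relapse occurs.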